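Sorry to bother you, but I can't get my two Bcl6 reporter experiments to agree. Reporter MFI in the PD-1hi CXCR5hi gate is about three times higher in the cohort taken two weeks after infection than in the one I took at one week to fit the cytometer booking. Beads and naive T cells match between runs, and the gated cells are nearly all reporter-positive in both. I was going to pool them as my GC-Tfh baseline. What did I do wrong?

Probably nothing went wrong at the bench: you sampled two stages of the response. In influenza, early Tfh cells fill the PD-1hi CXCR5hi gate at one week, before germinal centers form, and carry only intermediate Bcl6. By two weeks it holds established GC-Tfh, which express far more. Both are reporter-positive, and your matching beads and naive cells argue against instrument drift. A stable reporter protein may also accumulate, so threefold brighter needn't mean threefold more Bcl6.

I wouldn't pool the cohorts. Instead:

1. Use the cohort that matches your experimental harvest day as the baseline. For established GC-Tfh, I'd choose two weeks, confirm that GCs are present then, and keep the other as an early time point.

2. This pattern may not hold in every model, so check it by overlaying the existing reporter histograms using identical gates. Expect the high gate to resemble intermediate PD-1+ CXCR5+ cells at one week and clearly exceed them at two. Two peaks changing in proportion would suggest a changing mixture of cells, while a whole-peak shift fits maturation or reporter accumulation.

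3. If you need to confirm the difference, infect groups of four or five mice a week apart and harvest them together. Include Bcl6 antibody staining and GC B cell markers, reading the reporter in an unfixed aliquot because nuclear permeabilization can destroy its signal. If the gap disappears, check the original cohorts' inoculum, age and reporter zygosity.

For future runs, book the cytometer first and count back to the infection date.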